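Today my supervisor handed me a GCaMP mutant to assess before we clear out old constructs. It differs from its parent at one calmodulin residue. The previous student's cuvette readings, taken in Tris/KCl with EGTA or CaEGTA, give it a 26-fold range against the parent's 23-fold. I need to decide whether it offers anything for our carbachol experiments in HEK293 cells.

A GCaMP's calcium-free brightness can depend strongly on magnesium even when its saturated brightness does not. Millimolar Mg²⁺ can push that denominator up severalfold, by an amount that one residue can change drastically. These cuvettes had none, so 26 versus 23 gives me no grounds for throwing the mutant out.

I'll prepare four cuvettes per protein, crossing zero or saturating calcium with zero or 1 mM free Mg²⁺. I'll keep protein concentration equal, use cytosolic pH and allow for chelation. My deciding number is R, saturated over calcium-free fluorescence, in magnesium. I also want the ranking to hold across 0.5–2 mM.

To predict the cellular ceiling, I'll titrate calcium in magnesium for Kd and the Hill coefficient n. Resting calcium c gives θ = cⁿ/(Kdⁿ + cⁿ), and maximum ΔF/F₀ is R/[1 + (R − 1)θ] − 1.

I can't assume the mutant will win, since the effect is known from so few variants. I'll check its peak brightness, then try both sensors in our cells with carbachol and ionomycin.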